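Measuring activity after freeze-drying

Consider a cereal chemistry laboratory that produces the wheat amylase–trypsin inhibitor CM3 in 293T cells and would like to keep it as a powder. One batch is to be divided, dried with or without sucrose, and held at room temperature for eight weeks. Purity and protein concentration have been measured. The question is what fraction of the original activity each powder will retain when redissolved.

Assay this protein against α-glucosidase, and establish its activity before drying it. A family name is an unreliable guide to a recombinant subunit: CM3 made in human cells or Pichia can leave both α-amylase and trypsin uninhibited. With those enzymes, a well-preserved powder and a ruined one could look identical.

Exchange all samples into 100 mM phosphate, pH 6.8, since sucrose interferes with the measurement. Incubate 50 µL of each dilution with 50 µL of yeast α-glucosidase at about 0.1 U/mL for 10–15 minutes at 37 °C. Start the reaction with 50 µL of 1 mM p-nitrophenyl-α-D-glucopyranoside and record absorbance at 405 nm for 20 minutes. Subtract enzyme-free slopes and determine the IC50, the concentration that halves the buffer control rate. The percentage retained is 100 × IC50(fresh) / IC50(redissolved).

Evidence for this target is narrow and may not extend to other subunits, hosts or enzyme sources. Verify that inhibition rises with the dose of fresh CM3, using acarbose and a mock purification as positive and negative controls. Assess folding separately, for example by circular dichroism.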